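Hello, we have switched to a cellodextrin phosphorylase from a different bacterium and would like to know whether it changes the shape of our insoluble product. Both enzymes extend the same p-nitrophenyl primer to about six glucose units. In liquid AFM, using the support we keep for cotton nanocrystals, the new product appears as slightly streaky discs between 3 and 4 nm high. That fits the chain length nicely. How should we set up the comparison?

Find out first whether that support is graphite. It can suit cotton nanocrystals, yet make these oligomers look like soft, streaky discs. On mica they appear as rigid sheets of much the same height, so your agreement with chain length cannot show that the enzyme makes discs.

Put both products on bare, freshly cleaved mica. For each, cover 1 cm² with 60 µL at 4 mg/mL in water and leave it to dry at room temperature for 16 hours. Wash with deionised water, remove droplets with a light carbon dioxide stream, and ring the mica with nail polish. Once that hardens, add 220 µL of 50 mM sodium acetate, pH 5.0.

Scan in low-force tapping mode with a 0.25 N/m probe of 5 nm radius. Compare only lone sheets whose edges match in both scan directions and on a second pass.

The support effect is not widely documented, so image your new batch on both surfaces to check it. Describe any enzyme difference as one between dried, rehydrated particles on mica.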